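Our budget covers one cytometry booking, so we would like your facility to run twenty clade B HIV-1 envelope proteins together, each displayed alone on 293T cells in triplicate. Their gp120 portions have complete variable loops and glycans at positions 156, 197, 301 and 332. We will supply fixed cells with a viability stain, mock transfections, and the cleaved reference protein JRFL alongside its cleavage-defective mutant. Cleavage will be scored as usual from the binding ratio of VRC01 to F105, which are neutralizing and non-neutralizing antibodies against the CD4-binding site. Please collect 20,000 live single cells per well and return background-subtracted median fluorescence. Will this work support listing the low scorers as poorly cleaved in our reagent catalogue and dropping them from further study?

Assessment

The cytometer will tell us how much of each antibody binds to the cells. Their ratio reports how accessible two overlapping epitopes are, from which we infer that the trimer is closed, and from that we infer cleavage. This last step holds for JRFL, but the catalogue would extend it to twenty other proteins.

Counting noise should be minor, since 20,000 cells in triplicate give precise medians, and the viability stain and mock wells deal with dead cells and background. Differences in expression should largely cancel in the ratio, provided the signals are clearly above background. Missing variable loops or shielding glycans could expose the F105 site, but the stated gp120 features remove that obvious explanation.

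They do not guarantee a closed trimer, however. F105 binds open conformations whether or not the precursor has been cut, and openness also depends on other gp120 residues and on gp41, including its membrane-proximal region and cytoplasmic tail, about which we have no information. A fully cleaved but naturally open protein would therefore score low. So could one whose VRC01 epitope binds weakly because of strain variation. Either would resemble the cleavage-defective control for reasons unrelated to cleavage. The JRFL pair shows that losing cleavage can lower the ratio in one background, but cannot show that every low ratio has that cause. Further replicates would only measure the same ambiguous quantity more precisely.

This work alone will not support labelling the low scorers as poorly cleaved or dropping them. I am confident of that limitation, although I cannot say how many would be misclassified. We should use the booking as a screen and keep parallel unfixed cells for surface biotinylation and a reducing western blot, comparing uncut gp160 with cleaved gp41 in the low scorers and the JRFL pair. That needs no further cytometry. Until the blot confirms poor processing, the catalogue should say only that they have a low VRC01 to F105 binding ratio.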